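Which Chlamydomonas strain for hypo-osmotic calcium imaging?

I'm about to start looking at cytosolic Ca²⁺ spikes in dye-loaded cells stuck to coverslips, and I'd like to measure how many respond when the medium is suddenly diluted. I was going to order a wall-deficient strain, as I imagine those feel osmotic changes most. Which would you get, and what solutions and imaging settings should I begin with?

Get a walled one, CC1021 or CC125. In your kind of preparation, a near-water shock makes something like half or more of those cells spike. The wall-deficient strains cw15 and CC3395 give no spikes you can detect. You may hear that cw15 is especially sensitive, and for NaCl it is, but the order reverses for dilution. The reason is unsettled: lost wall-membrane contacts, genetic background and altered physiology are all candidates.

For the shock, go from buffer to deionized water with 50 µM CaCl₂ at 3 ml/min, and do a buffer-to-buffer switch as a control. Don't bother with a small step like washing out 50 mM sorbitol, which won't set off walled cells either.

Use Oregon Green BAPTA and Texas Red, both as dextrans, and take a frame of the cell body every 200-300 ms. The spikes are small, about 6% on average, so get signal-to-noise up to at least 10. Smooth the green/red ratio, correct its baseline, and count anything over 3% that lasts longer than a frame.

Order CC1021 and budget for up to half the cells staying quiet.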